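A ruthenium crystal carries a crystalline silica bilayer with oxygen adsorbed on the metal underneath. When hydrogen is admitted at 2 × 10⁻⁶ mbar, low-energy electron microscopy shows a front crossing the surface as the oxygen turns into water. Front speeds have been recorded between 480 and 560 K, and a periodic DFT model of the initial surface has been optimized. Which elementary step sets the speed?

The speed arises from hydrogen passing through the film, reacting on the metal and leaving as water. Each step has a rate constant

k = (k_BT/h) exp(−ΔG‡/k_BT).

Each barrier depends on what lies above the reacting atoms, such as an open ring center or part of the framework. This lateral alignment, the registry, can be worth about 0.7 eV. Since k_BT is 0.043 eV at 500 K, that means roughly seven orders of magnitude in k.

The images do not reveal the registry. A small periodic sheet can slide to suit each intermediate, whereas the real sheet may be held by unreacted regions. Yet it may also slip as oxygen disappears. Both limits are therefore needed. Neither forbids lifting, so freezing every coordinate would probably add false repulsion. The procedure follows.

1. Build all states from the optimized initial surface, leaving adsorbates and upper metal layers free.
2. Represent anchoring by fixing each film atom's starting x and y, with z free. Represent slipping by freeing everything in the film, and record its displacement.
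3. Run nudged elastic bands in each limit and on uncovered ruthenium. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation. Never combine energies across limits.
4. Add entry and escape through each silica layer, because endpoints hide these barriers. For hydrogen adsorption and desorption, use the path's highest point.
5. Convert free energy barriers to rate constants, including site area and pressure factors, and solve one kinetic model per limit.
6. Scale each step's forward and reverse constants together, preserving equilibrium, and see whether the front speed responds. Estimate trapped water coverage as formation rate per site divided by escape constant.
7. Compare speeds and apparent activation energies with the measurements.

A controlling step found in both limits can be trusted. Report differing predictions as ranges. If the speed ignores the registry-sensitive steps, matching it cannot tell you which limit is real.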